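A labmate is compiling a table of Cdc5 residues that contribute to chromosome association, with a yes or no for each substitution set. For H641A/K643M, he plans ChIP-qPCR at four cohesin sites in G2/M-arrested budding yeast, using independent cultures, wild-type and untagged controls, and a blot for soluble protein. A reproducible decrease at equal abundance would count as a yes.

The table asks only whether these residues contribute, and a partial decrease answers that. H641A/K643M ordinarily retains about 50–70% of its cohesin-site signal. This misleads people who use it to measure total dependence on polo-box docking, or who assign the remainder to another pathway. He is making neither inference, and mutating additional cleft residues would not isolate the contribution of this pair. His controls cover background, variability and protein abundance, so he should run the experiment as designed.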